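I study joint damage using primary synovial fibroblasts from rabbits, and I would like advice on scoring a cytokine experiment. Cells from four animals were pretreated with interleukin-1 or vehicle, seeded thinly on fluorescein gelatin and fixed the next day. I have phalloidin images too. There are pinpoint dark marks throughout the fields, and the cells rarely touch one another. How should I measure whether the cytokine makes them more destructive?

Most people would threshold the whole field and divide the dark area by the cell count. However, interleukin-1 can increase protease secretion, and digestion by released or vesicle-borne enzyme may shift much more than digestion at the cell's base. One total would blur that distinction.

Draw filled cell masks from phalloidin and score coded images. For each animal and treatment, calculate the percentage of fibroblasts overlying marks, the covered marks per degrading fibroblast, and the uncovered marks per square millimetre of cell-free gelatin. Keep seeding and duration equal. Use a coverslip that never received cells as your blank, since gaps between fibroblasts may be digested too.

The cytokine could also alter crawling, so follow live cells on the same fluorescein gelatin overnight. More remote marks without greater speed argue against extra travel, without excluding footprints altogether. Then test conditioned medium and vesicle pellets for the suspected protease, deplete it and score again.

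The support for this approach comes from tumour cells and is narrow. If your remote marks do not exceed the blank, simply use the under-cell measures.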